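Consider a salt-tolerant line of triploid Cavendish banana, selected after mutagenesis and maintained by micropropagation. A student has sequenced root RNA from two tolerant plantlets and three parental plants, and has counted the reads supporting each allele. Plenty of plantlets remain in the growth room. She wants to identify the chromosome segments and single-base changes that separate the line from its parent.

Compare each plantlet with the parent separately, and keep every run of neighboring genes that loses parental alleles, even partially or in one plantlet alone. Cultured plantlets can be chimeric or carry different deletions, so pooling them or insisting on agreement can hide the deletion most of the line carries. To learn how widespread each candidate is, genotype DNA from dozens of plantlets and several organs, with parental controls, and confirm copy number. Insist on agreement only for single-base markers, preferably after adding a third plantlet from another batch.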